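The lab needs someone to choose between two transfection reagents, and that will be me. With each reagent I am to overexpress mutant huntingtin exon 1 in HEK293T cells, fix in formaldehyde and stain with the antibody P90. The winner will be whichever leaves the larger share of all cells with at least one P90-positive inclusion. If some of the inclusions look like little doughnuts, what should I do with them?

I'll count them. Doughnuts would matter if I were describing cores, because in fixed HEK293T cells overexpressing this protein, P90 leaves centers dark that the antibody PHP9 fills. For that purpose I would stain with both.

My tally only asks whether a cell has a P90-positive inclusion, though, and a doughnut answers that as well as a solid spot does, whatever darkens its middle. So I'll use P90 alone, set background from untransfected cells, score coded coverslips and divide positive cells by total cells. The reagent with the higher fraction across repeat transfections gets our order.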